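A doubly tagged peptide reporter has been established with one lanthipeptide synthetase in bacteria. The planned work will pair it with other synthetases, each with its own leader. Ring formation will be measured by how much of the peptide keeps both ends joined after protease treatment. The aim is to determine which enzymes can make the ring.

For every new enzyme, we will first review the tags and pair any construct carrying a highly charged one with a more neutral alternative. For ProcM, we will start with HA and His6. Tags are part of the substrate, so simply exchanging leaders can hide real activity, and a FLAG reporter suited to NisBC may stay linear with ProcM. No enzyme will be scored negative until both versions have been compared with enzyme-free controls by their ratios of digested to mock-digested signal. Direct comparison is necessary because evidence is scant and no charge threshold is known.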